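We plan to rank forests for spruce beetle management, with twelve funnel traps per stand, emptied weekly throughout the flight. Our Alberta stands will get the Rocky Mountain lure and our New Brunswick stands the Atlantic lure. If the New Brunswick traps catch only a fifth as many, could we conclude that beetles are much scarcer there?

No, that would not follow. You would be counting responses to manufactured signals and treating them as a census. Signals differ among populations, so a small count can mean either few animals or an unconvincing imitation, even when the packet names your region.

Your Atlantic lure probably imitates eastern beetles poorly, and the shortfall could exceed your fivefold difference. You might give low priority to stands that need attention.

In New Brunswick, a blend based on local production, MCOL, seudenol and spruce terpenes without frontalin, catches about four to eleven times as many, on limited evidence. Use it there, alongside some Atlantic traps in randomized blocks to measure the gap. The best western blend remains unsettled, so test candidates from Alberta emissions too, including one without frontalin, and calibrate catches against attacked trees before ranking the provinces.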